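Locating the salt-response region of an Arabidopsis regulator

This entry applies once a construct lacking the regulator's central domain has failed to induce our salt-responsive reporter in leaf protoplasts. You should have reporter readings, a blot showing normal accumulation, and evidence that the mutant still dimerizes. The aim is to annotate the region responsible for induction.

1. Record the construct as inactive and leave the annotation blank. A long deletion can silence an element beside it, and neither accumulation nor dimerization excludes that.

2. Shorten one splice form progressively from each end, tagging the pieces so that you can compare their levels. Induction by a piece without the central domain shows that the domain is dispensable.

3. Remove adjoining blocks of 10 to 25 residues throughout the domain and on both sides. Include the sides because the responsible element may never have been deleted.

4. Score each construct as (mutant − empty vector)/(wild type − empty vector) within one protoplast experiment, since batches vary. Use replicate scatter to distinguish weak induction from none.

5. Replace each essential block with scrambled or unrelated residues of equal number, especially between domains. Assay induction and dimerization separately, because their requirements may differ. A function restored by filler probably depends on spacing.

6. Annotate once the essential block falls within the smallest working piece and the replacements have been read. If only a block beside the domain is essential and its fragment works alone, credit that block.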